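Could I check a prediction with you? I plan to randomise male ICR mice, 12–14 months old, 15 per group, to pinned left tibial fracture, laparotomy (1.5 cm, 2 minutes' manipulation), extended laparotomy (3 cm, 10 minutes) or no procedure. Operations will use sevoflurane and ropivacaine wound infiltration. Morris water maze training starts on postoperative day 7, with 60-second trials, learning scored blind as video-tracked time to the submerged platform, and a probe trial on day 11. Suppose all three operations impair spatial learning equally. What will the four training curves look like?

Let's start with our vertical axis: time to platform is roughly distance swum divided by speed. Equal learning should give us similar distances, but similar times also require similar speeds.

Could the operations slow swimming differently? By day 7, sevoflurane and ropivacaine are long gone and both abdominal wounds should have largely closed, so we expect little slowing there. The tibia is different. Mice paddle mainly with their hindlimbs, and on days 7–10 these middle-aged animals will have only soft callus, plus a sore knee from pinning. The pin and buoyancy help, but probably won't restore a normal kick. As a rough illustration, swimming 20% slower turns 30 seconds into 38, which rivals a plausible learning deficit. More trials would also hit our 60-second ceiling, compressing early differences.

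So we draw four falling curves, with controls lowest, the two laparotomy curves overlapping above them, and the fracture curve probably highest despite equal cognitive impairment. To avoid reading that gap as worse learning, we should extract speed and path length from the tracks, compare learning by path efficiency, and add visible-platform trials. On day 11, we should favour target-quadrant preference over platform crossings, which also depend on speed.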